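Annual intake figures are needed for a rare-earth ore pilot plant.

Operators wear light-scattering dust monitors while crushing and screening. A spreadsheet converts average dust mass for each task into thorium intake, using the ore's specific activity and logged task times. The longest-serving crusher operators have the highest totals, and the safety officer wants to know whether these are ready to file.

Check those operators by bioassay first. Optical monitors under-respond to coarse dust, and task averages hide individual habits, so intake could be severalfold higher. Verify monitor response, variation between operators and breathing rates. Where predicted signals exceed detection limits and background, measure thorium in repeated 24-hour urines or in the lungs. Subtract unexposed-control background and divide by the ICRP Type S prediction for 1 Bq/day over each operator's service. Compare this intake, in Bq/day, with monitor estimates for the same period. Investigate lasting discrepancies and reassess the individuals concerned.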